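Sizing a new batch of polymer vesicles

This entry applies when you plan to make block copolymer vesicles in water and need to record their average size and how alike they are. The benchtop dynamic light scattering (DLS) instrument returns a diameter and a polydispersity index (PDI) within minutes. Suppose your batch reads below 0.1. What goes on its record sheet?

1. Record the diameter and PDI, starting at 0.1% w/w in deionized water, as screening values. In aqueous PHPMA dispersions stabilized by PEG/PMPC or two lengths of PEG, a mixture of spheres and vesicles can give the same low PDI as uniform vesicles. With other polymers, treat a low reading as provisional.
2. Examine several transmission electron microscopy (TEM) fields, because DLS does not identify shape. Mixed shapes or widely varying sizes rule out calling the batch narrow.
3. Collect small-angle X-ray scattering (SAXS) data, starting at 1.0% w/w. Look for multiple fringes, since these accompany narrow distributions. You may need a synchrotron.
4. Fit a vesicle model with Gaussian distributions of radius and membrane thickness, so that you have a measured width.
5. Divide the standard deviation of the mid-membrane radius by its mean, which makes batches of different sizes comparable. About 15% is relatively narrow, and about 30% is broad.

Write "narrow" on the sheet only when TEM shows vesicles alone and the fitted spread is around 15% or less.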